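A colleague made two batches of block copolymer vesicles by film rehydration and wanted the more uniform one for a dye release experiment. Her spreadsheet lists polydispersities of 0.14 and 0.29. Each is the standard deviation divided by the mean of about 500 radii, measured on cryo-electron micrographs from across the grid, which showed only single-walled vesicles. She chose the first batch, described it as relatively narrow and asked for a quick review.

Check first where the polydispersity figures came from. Had they been indices from dynamic light scattering, neither the description nor a close ranking would be secure, because that index responds strongly to aggregates, underweights small particles and says nothing about shape. Hers come from several hundred vesicles measured individually without drying, so they already are relative widths, and the images establish the morphology. A spread of 14% is reasonably called relatively narrow, while 29% is broad. Her choice and her wording both stand, and she can start the release experiment.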